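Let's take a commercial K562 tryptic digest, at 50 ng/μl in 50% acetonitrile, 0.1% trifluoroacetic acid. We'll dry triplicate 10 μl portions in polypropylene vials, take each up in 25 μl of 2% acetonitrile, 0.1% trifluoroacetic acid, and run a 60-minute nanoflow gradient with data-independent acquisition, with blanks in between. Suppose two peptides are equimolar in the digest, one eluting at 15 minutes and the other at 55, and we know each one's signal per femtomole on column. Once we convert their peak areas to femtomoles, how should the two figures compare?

Each vial receives 500 ng of digest, giving 20 ng/µl if everything redissolves. The known response factors correct for ionization and detection, so the calculated femtomoles describe what reached the column. Equality therefore requires equal recovery from the vial.

The main risk is selective adsorption. In 50% acetonitrile, both peptides stay dissolved. During drying, acetonitrile leaves preferentially and the peptides are deposited on polypropylene. The 15-minute peptide is hydrophilic and should return readily in 2% acetonitrile. The 55-minute peptide needs roughly 25 to 35% acetonitrile to leave C18, and although polypropylene is less retentive, 2% without surfactant is a poor solvent for recovering it.

Could the rest of the digest saturate the wall? The wetted area is roughly 0.3 to 0.5 cm², which at a rough capacity of 100 ng/cm² holds 30 to 50 ng. That would be under a tenth of the sample if shared evenly. However, hydrophobic peptides compete best for those sites, and the latest-eluting few percent of the digest also amount to only tens of nanograms. The wall can thus take a substantial share of them while total recovery looks good. Triplicates will repeat this bias, and intervening blanks will not reveal material left in a sample vial.

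The 55-minute peptide should therefore give the lower figure, plausibly by tens of percent and by severalfold if particularly sticky, while the early peptide should be near its expected amount. The exact gap depends on sequence and vial. Redissolving with an MS-compatible surfactant, such as roughly 0.02% dodecyl maltoside, should narrow it and show how much was being left behind.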